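A physiologist would naturally assume that cells soaking in a channel blocker are simply waiting for the experiment to begin. Yet the calcium-channel blocker nifedipine can itself raise calcium in some fibroblasts, for reasons still unsettled. A subsequent response then looks smaller, mimicking blockade. Any calculation inherits whatever a pretreatment has quietly changed.

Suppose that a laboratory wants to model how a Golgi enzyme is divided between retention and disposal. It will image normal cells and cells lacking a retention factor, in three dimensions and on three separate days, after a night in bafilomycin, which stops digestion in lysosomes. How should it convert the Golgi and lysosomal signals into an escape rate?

The arithmetic assumes that a long pretreatment leaves the measured process untouched, and otherwise reports the drug's effect as the cell's. Where nifedipine shifts the starting calcium, bafilomycin can shift the enzyme's distribution. It disables an acid pump that the Golgi also uses, and rescued enzyme can pile up there, apparently trapped. The model would count this as retention and underestimate escape.

No conversion factor is known, so the laboratory should first establish delivery without bafilomycin. That means purifying lysosomes from both lines and blotting for the enzyme and its fragments, which microscopy can miss. Because digestion depletes the evidence, untreated cells should be compared with cells given the protease inhibitors E64d, leupeptin and pepstatin A for 24 hours. The signals, normalised to a lysosomal membrane protein, should be reported as relative accumulation rather than as a transport rate.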